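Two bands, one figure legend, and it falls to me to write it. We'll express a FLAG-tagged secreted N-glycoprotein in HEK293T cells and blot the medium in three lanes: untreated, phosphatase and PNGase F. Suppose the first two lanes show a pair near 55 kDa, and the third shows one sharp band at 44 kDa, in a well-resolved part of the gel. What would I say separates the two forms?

The lane that decides this is the PNGase F lane, so I'll start there.

I would have more work to do if it still held two bands. With an N-glycoprotein overexpressed in these cells, a pair can withstand phosphatase and PNGase F separately, yet merge when one aliquot receives both. Two negative single digests would therefore be poor grounds for dismissing phosphorylation.

But my supposed result has only one band after PNGase F. Removing the N-glycans is enough to remove the difference between the forms, and the product runs where the gel separates well. There is no surviving pair for a second enzyme to explain. The unchanged phosphatase lane carries no weight in my argument, since I'm relying on the digest that did merge the bands. Nor am I being asked whether the protein has phosphate anywhere on it, only what accounts for this gap.

The ordinary reading is right. I'll use the three planned lanes and, given that pattern, write: "The two forms differ in N-glycosylation and converge at 44 kDa after PNGase F treatment."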